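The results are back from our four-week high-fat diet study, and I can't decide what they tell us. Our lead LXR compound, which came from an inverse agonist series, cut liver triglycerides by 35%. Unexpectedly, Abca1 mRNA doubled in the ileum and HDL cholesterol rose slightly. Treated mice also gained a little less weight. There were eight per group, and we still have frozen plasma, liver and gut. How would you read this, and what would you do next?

My best reading is that your compound, or a metabolite, acts as an LXR agonist in the gut. Higher ileal Abca1 and HDL both fit that, and small chemical changes can turn an inverse agonist into a partial agonist by favoring coactivator binding. The liver benefit could reflect hepatic inverse agonism, reduced lipid absorption or simply lower weight gain, so I wouldn't assign a mechanism yet.

Start with qPCR on both tissues for Abca1, Abcg1, Abcg5, Abcg8, Srebf1c and Scd1, adding Fasn and Cyp7a1 in liver. Induction in gut with repression in liver suggests tissue-selective activity. Gut induction with an unchanged liver suggests mainly intestinal exposure, while an isolated Abca1 rise would weaken the agonist explanation.

Next, measure parent compound and likely metabolites by LC-MS in plasma, liver and gut, along with plasma triglycerides and ALT. Test the dosed batch in LXRα and LXRβ reporter assays, alone and against GW3965. A partial agonist will raise activity alone but reduce the full agonist's response. Since direction may vary with cell and promoter, classify it from dose curves for Abca1 and Srebf1c in both intestinal cells and hepatocytes, setting vehicle to 0 and the full agonist to 100. Recruitment of the coactivator SRC1 to LXRβ by TR-FRET would support agonism, whereas corepressor assays alone can mislead.

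Plot liver triglycerides against weight gain for each mouse, and check any food intake records. With eight per group, the small HDL and weight differences are tentative. If weight tracks the benefit, include pair-fed controls and fecal lipid measurements in the next study, and harvest at a fixed time after the last dose.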